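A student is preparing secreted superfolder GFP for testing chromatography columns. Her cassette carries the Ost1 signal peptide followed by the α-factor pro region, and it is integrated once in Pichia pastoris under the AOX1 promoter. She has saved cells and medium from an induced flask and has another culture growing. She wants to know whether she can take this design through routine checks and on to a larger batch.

**1. When does this leader reduce the yield of superfolder GFP?**

It does so in wild-type Saccharomyces cerevisiae. The pro region helps this protein mainly by rescuing ER entry behind the posttranslational α-factor signal peptide. Ost1 acts cotranslationally, so that help is unnecessary. The hybrid still leaves the ER faster, but it suffers more Vps10-dependent diversion to the vacuole and secretes less than a direct Ost1 fusion.

**2. Does that give her a reason to rebuild?**

No, because her host is Pichia. There, negligible GFP reaches the vacuole, and the hybrid leaves little inside the cells. Both Ost1 designs can be expected to secrete more of this protein than the complete α-factor leader. She should keep her construct, and she has no reason to edit Vps10.

**3. How should she proceed?**

She should first immunoblot equivalent culture amounts of cells and medium, looking for most of the product in the medium. Next, she should compare its size with mature GFP, using mass spectrometry if the exact end matters, since Kex2 and Ste13 processing can be incomplete. If much remains in the cells, she should image the live culture before changing anything. Cytosolic signal would indicate failed translocation, and signal within vacuoles outlined by FM 4-64 would indicate diversion. Some ER signal alone is no reason to redesign.

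If amount and size are satisfactory, she can grow the larger batch as planned. Findings differ among labs, and the mechanistic evidence comes from one reporter, so she should make these checks at the expression level she will use for production.

Her choice applies to this GFP only. For a different test protein, even another fluorescent one, she should run Ost1 alone, the hybrid and the complete α-factor leader side by side and judge both yield and processing.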